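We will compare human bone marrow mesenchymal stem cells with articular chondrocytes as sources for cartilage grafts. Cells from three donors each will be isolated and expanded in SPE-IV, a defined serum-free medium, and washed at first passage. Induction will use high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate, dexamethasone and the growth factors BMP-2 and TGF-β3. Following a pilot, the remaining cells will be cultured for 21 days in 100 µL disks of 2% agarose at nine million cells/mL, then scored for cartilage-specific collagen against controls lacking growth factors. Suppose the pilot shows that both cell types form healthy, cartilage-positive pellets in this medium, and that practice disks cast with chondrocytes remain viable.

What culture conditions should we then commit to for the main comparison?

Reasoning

Healthy pellets would tell us that the medium can drive both cell types to make cartilage, so inadequate growth factors are not a serious worry. Viable chondrocyte disks would argue against damage from casting. They also make starvation unlikely, since each disk holds the same 900,000 cells with the same diffusion distances. The combination we would not have seen is stem cells in agarose.

That gap could matter. At nine million cells per millilitre, each cell has about 110,000 cubic micrometres to itself, putting neighbours roughly 50 micrometres apart. Cells 15 to 20 micrometres wide will mostly be isolated, without the contacts they enjoy in a pellet, and agarose offers nothing for integrins to bind. Chondrocytes normally live rounded and alone, and quickly rebuild a surrounding matrix. Marrow stem cells depend more on attachment for survival.

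Stem cells can form cartilage in agarose, but ours will have been expanded without serum, washed and placed in an induction medium containing no attachment proteins. They will have little fibronectin or vitronectin around them, and no serum survival factors, while they build their own matrix. We therefore risk losing them early and reading low collagen as poor cartilage-forming ability. The controls lacking growth factors would not distinguish those explanations, because their cells could die too. I cannot say that this will happen, but it is plausible enough to matter before we spend all the remaining cells.

We should hold off committing to fully serum-free disks until we have extended the pilot with stem cell disks from each donor, comparing the planned medium with the same medium plus 10% serum and counting live and dead cells on days one and seven. If survival is good without serum, we keep the defined medium. If it needs serum, we supplement both cell types and their controls identically, since serum itself affects differentiation. The 21-day comparison should start only in a condition that keeps both populations alive in agarose.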